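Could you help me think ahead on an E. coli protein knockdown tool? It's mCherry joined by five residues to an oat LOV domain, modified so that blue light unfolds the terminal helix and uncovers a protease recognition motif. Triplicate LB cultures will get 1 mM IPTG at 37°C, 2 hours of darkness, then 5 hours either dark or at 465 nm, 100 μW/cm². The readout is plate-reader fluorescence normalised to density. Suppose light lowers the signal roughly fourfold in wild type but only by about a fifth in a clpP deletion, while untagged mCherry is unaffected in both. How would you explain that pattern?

The pattern indicates that light triggers degradation of your fusion, mostly through ClpP. Blue light releases the LOV domain's terminal helix, and a partner unfoldase, ClpX or ClpA, grips the exposed motif and feeds the whole protein, including mCherry, into ClpP. These data do not distinguish the two unfoldases, though deleting each would.

Untagged mCherry is unaffected, which rules out bleaching or a general fall in expression. Losing most of the response without ClpP also argues against the activated LOV domain simply quenching its neighbour.

You might wonder whether altered growth in the deletion explains its weaker response, since protein levels depend on dilution as well as degradation. However, each strain is compared with its own dark control, and slower growth would tend to make any remaining degradation more conspicuous. It would not turn a 75% drop into a 20% one.

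For a rough sense of scale, assume steady state and similar dark turnover in both strains. A fourfold reduction means light adds a removal rate about three times the dark rate, while a reduction of a fifth adds only a quarter of it. On that approximation, ClpP accounts for around 90% of the light-induced removal.

The remainder, if it exceeds replicate scatter, most likely reflects slower recognition of the unfolded tail by another protease, such as Lon, HslUV or FtsH. Such overlap is common in E. coli and fits a predominantly ClpP-dependent tool.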